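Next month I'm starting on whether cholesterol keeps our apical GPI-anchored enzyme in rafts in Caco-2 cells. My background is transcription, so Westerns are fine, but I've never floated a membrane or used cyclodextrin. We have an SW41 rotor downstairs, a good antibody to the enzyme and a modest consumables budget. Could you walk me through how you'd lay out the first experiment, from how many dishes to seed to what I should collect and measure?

I'd compare mock, depleted and cholesterol-restored cells by flotation, after one practice gradient with untreated cells.

1. Seed six 10 cm dishes, two per condition, plus wells for lipid and LDH assays. Grow for about two weeks past confluence so they differentiate.
2. Deplete with fresh 10 mM methyl-β-cyclodextrin in serum-free medium for 45 minutes at 37°C, aiming for 30 to 50% cholesterol loss. For rescue, follow with an hour of cyclodextrin-complexed cholesterol at about 0.3 mM cholesterol.
3. Lyse each pair in 2 mL of 1% Triton X-100, 25 mM Tris pH 7.4, 150 mM NaCl, 5 mM EDTA and protease inhibitors for 30 minutes on ice. Dounce and equalise protein. Keep everything cold, because warming solubilises GPI-anchored proteins.
4. Mix 2 mL with 2 mL of 80% sucrose, then overlay 4 mL each of 30% and 5%, all w/v in detergent-free buffer.
5. Spin balanced, with all six buckets attached, at 39,000 rpm for 18 hours at 4°C.
6. Collect twelve 1 mL fractions from the top, plus the pellet. Blot equal volumes for your enzyme, flotillin-1 (around fractions 4–5) and transferrin receptor (9–12).
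7. From the wells, measure cholesterol, phosphatidylcholine and sphingolipids per mg protein. Thin-layer chromatography of chloroform/methanol extracts with standards is inexpensive. Cyclodextrin can remove all three, and rescue won't tell you which fell. Losses vary between systems, so check yours.

Look for the floating percentage to fall and recover across three independent experiments. If cholesterol barely drops, run the gradients anyway, and if the enzyme hasn't moved either, try 20 mM, watching LDH. If other lipids fall, confirm cholesterol's role by inhibiting its synthesis. Flotation shows detergent resistance, so follow up in intact cells before claiming rafts.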